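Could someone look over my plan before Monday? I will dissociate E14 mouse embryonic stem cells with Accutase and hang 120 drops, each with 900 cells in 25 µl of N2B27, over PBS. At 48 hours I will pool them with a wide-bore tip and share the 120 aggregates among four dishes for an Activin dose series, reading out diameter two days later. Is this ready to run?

Best answer: Look at where "120 drops" turns into "120 aggregates". You control how many cells enter each compartment, but the cells determine how many objects they build there. A familiar ratio of that sort belongs to the conditions in which it was established. Under other conditions it can fail, taking with it every number calculated from it.

One aggregate per drop is what these cells give in serum with LIF. They also give one per round-bottomed well in N2B27. Your plan takes its vessel from the first method and its medium from the second, and that combination behaves differently. You would probably have more aggregates than intended, smaller and less alike, and the spread in starting diameter could hide a response to Activin.

In N2B27, hanging drops of about 800–1,000 mouse ES cells typically form several unequal aggregates within two days. The reason is unknown, and the evidence is too thin to say how many you will get.

Since diameter is your readout, seed a counted suspension into non-adherent, round-bottomed 96-well plates. Confirm at 48 hours that each well holds one aggregate, and dose them there so that they cannot fuse. If you have to keep the drops, photograph about ten just before pooling, record the number and sizes of the aggregates, and plan your dishes around 120 times the mean count times the fraction you recover.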